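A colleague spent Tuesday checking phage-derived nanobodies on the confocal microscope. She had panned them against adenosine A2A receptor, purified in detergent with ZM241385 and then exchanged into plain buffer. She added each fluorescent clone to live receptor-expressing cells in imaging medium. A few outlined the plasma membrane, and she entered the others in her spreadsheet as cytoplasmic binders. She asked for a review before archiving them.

A dark membrane can mean either an inaccessible epitope or an extracellular one that needs a bound drug. Selection can yield drug-dependent clones even after buffer exchange, so her assignments are premature. She should image every clone with vehicle, ZM241385 itself, an agonist, and at least two dissimilar antagonists. Each ligand should go on first at 10 µM and stay saturating, typically at 5 µM, through staining, washing, and imaging. Receptor-negative cells need matching treatment. Clones that remain dark everywhere stay unassigned until she tests permeabilized cells.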